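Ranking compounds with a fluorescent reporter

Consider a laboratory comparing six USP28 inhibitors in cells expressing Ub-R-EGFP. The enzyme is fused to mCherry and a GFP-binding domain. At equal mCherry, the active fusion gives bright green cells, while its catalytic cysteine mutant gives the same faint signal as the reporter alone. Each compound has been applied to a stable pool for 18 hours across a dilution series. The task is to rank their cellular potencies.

A reporter measures inhibition only if its brightness depends on catalysis. That condition can fail when an enzyme is recruited by a very tight binder, since the bound fusion may stabilize the reporter even with its active site disabled. Such systems need an interface mutation to weaken binding. Here the cysteine mutant leaves the reporter at baseline, which shows that binding alone provides no appreciable protection. The construct should be used as it stands.

Gate on live, single cells and express mean EGFP in each well as a fraction of the untreated value. Fit a four-parameter logistic curve for each compound, then order the compounds by IC50. Report confidence intervals, and avoid separating compounds whose differences fall within experimental variation. Where a response never reaches halfway to baseline, report the IC50 as greater than the highest concentration tested.

Finish with the customary counterscreen against a second recruited deubiquitinase to identify nonspecific losses of fluorescence. The final order may differ from that obtained with purified enzyme, because cellular potency also reflects uptake, efflux and compound stability.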